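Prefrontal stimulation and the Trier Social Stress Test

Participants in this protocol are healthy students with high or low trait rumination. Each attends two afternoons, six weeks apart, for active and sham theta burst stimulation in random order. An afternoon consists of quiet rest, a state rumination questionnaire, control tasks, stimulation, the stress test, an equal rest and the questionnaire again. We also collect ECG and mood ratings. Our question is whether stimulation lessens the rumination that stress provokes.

Each change score arises from two movements added together: drift during the control tasks and stimulation, and the response to stress. A downward drift can cancel a real rise.

1. Repeat the questionnaire just before the stress test, so that the movements can be separated.

2. Prespecify and power a first-afternoon comparison between groups. On returning, only a few percent of high ruminators may reliably exceed their resting score, against some two fifths initially.

3. Judge induction from rumination itself, because ECG and mood can respond both times regardless.

4. Compute (post − pre) / (SD × √(2 × (1 − r))) against both baselines. SD is the baseline standard deviation and r is reliability, both held constant so that afternoons are comparable.

5. Count increases above 1.96, decreases below −1.96 and unchanged cases by afternoon and trait group. Perhaps a third of returning high ruminators will end reliably below rest, so consult the later baseline before claiming failure or reversal.

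6. Plot raw scores for each afternoon, because the early drift is unconfirmed for second visits alone. A higher starting score on return would suggest anticipation.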